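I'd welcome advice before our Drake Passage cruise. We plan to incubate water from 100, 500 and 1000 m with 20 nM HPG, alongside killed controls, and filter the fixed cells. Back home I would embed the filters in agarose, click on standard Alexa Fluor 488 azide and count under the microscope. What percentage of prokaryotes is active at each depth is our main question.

The standard azide is what catches my eye, because in these waters it detects only about half as many active cells as picolyl azide with copper protectant. Order the complete picolyl kit. Click each wedge in 300 µl with 10 µM dye and 2:1 CuSO4/protectant (2 mM copper) for 30 minutes, dark and at room temperature. Skip embedding, which doubles background in aged seawater, where transfer to glass gives about a threefold reduction. Afterwards, dry the wedges cell-side down on 3% gelatine-coated slides, peel them off, and score against your killed controls.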